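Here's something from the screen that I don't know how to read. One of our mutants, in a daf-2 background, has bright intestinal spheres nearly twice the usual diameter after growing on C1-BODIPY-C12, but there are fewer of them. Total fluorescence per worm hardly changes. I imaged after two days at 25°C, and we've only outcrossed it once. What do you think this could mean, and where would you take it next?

My best bet is that the mutant packages a similar amount of fat into fewer, larger lipid droplets, through increased fusion or reduced formation of new ones. In newly formed daf-2 dauers, the bright BODIPY spheres are mostly droplets. Doubling the diameter gives eight times the volume, so check whether the fall in number compensates. BODIPY also reflects uptake, so unchanged fluorescence doesn't establish unchanged fat.

Next likeliest is impaired fat breakdown, since peroxisomal beta-oxidation mutants such as maoc-1, dhs-28 and daf-22 have enlarged droplets. The spheres could also be swollen lysosome-related gut granules, which take up this dye brightly in late non-dauer larvae. Stage matters too, as two days at 25°C may leave a slow mutant in L2d while controls are entering dauer. Droplet size peaks before dauer, so a delay alone could make them look larger.

I'd first repeat at two and three days, select dauers with 1% SDS, and stain fixed animals with Oil Red O or Nile Red. Large spheres that still stain are very likely droplets. Confirm with DHS-3::GFP, or try GLO-1::GFP if they don't stain. If it's still unclear, cross in glo-4, which removes gut granules but should leave droplets. Measure diameter and number blind in about 20 unsaturated stacks per strain, since saturation inflates size.

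Meanwhile, cross to the parental daf-2 strain three more times, keeping the stocks at 15°C and checking that about a quarter of F2s show the phenotype, as expected for one recessive mutation. Save mutant and normal sibling lines for pooled sequencing, then test candidates by complementation or rescue.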